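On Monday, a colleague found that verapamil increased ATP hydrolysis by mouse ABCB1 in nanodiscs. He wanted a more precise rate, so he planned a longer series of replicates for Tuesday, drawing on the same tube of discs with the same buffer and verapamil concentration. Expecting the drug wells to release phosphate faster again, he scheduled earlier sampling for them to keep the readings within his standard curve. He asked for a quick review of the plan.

His expectation is sound. The direction of a drug's effect comes into doubt when a result is borrowed from another membrane system or another compound. A new environment can speed the empty transporter until it outpaces the drug-loaded one, which is how a substrate that stimulates ABCG2 in liposomes can slow it in nanodiscs. Here, Monday's measurement was made with the same drug on the very discs he will use on Tuesday. It is the right basis for a prediction, and he needs no liposome comparison.

He should go ahead with matched solvent and verapamil wells, keeping Monday's temperature, ATP and magnesium concentrations. Each condition needs several time points within the linear range, along with a protein-free blank. He can then fit phosphate against time, subtract the blank slope and divide by the amount of protein. Dividing the verapamil rate by the solvent rate gives the fold stimulation. Because he is comparing slopes, the earlier sampling of the drug wells causes no difficulty. The plan can proceed as written.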